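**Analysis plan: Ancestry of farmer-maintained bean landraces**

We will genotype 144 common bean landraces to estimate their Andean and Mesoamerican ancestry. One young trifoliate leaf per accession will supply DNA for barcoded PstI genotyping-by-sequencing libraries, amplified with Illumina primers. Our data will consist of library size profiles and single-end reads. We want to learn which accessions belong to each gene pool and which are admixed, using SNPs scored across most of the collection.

**Rationale.** In this type of library, mitochondrial DNA carried in a total leaf extract can yield a dominant product of roughly 90 bp. Its size invites a diagnosis of dimer, yet fresh reagents and lower adapter concentrations would not remove its template. The primers probably anneal partially to mitochondrial DNA, though a short mitochondrial fragment with ligated adapters has not been excluded. Organelle depletion and size selection are appropriate in either case.

**Preparation.** The first two measures below are the priority. They suppress the product in combination, and because the share due to each is unresolved, every accession will receive both.

1. Ground tissue will be resuspended in 800 μl of 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% β-mercaptoethanol, with the detergent serving to release organelle DNA. After 10 minutes at 200 g, we will discard the supernatant and extract DNA from the pellet.
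2. Digested, ligated DNA will be amplified with primers long enough to anneal at 72°C. An initial 2 minutes at 95°C will precede 24 cycles of 20 seconds at 95°C and 20 seconds at 72°C, followed by a final 5 minutes at 72°C.
3. We will examine the libraries for the short band, pool them and excise 200 to 500 bp from 2.5% agarose for added protection.

**Contingencies.** If a short band persists and a no-template PCR matches its size and strength, we will troubleshoot primer dimer or contamination. If that PCR is clean but adapter-only and lambda libraries both match the band, we will titrate adapters and clean up.

**Analysis.** Reads will be trimmed and aligned to the bean reference, and nuclear SNPs will be filtered for depth and missingness. We will assign gene pools from principal components and ancestry proportions estimated with those SNPs.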